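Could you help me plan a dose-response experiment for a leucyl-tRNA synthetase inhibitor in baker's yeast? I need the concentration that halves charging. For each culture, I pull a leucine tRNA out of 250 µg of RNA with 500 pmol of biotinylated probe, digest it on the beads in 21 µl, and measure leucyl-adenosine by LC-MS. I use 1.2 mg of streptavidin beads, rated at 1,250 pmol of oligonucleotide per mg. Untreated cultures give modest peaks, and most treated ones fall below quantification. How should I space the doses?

Recover your signal before choosing doses, or the curve will lack its lower half. Surplus beads in such a small digest can cost most of the product signal. Use 1.25 × probe ÷ capacity, which gives 0.5 mg instead of your 1.2 mg. Evidence for this penalty is limited, so compare 0.25, 0.5 and 1 mg in triplicate on one RNA preparation, keeping the smallest mass with near-maximal, volume-corrected signal. If treated samples remain faint, add RNA. Then fix both amounts and run threefold dilutions spanning the expected midpoint.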